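A nearly blank final eluate might suggest that milk contains few fluorinated pollutants. But if they were captured on amine-coated magnetic particles, an earlier acetone wash intended for fat may have taken most of them, probably because their attachment is partly hydrophobic.

A crab's hormone-storing organ can also look falsely empty. One molting hormone is concentrated in small regions that tear away during dissection, especially when the organ is fragile around the molt. Each measurement depends on whether the target travels with the portion that is kept.

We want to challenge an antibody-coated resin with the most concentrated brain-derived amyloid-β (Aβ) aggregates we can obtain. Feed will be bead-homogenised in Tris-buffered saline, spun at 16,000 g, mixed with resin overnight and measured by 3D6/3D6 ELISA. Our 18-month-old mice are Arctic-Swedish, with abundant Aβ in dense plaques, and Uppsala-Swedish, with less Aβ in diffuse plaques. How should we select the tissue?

The pellet corresponds to the wash and the torn tissue, and it should contain most of the compact plaque cores. Picking the brain with most Aβ could therefore give the resin the easier test and make its clearance look too good.

Select by plaque compactness and spin force together. Uppsala-Swedish brain can give the strongest 16,000 g signal, probably from loose plaque material freed by homogenisation, although it has fewer small oligomers. The evidence is narrow, so titrate both candidates first. Spin a portion of each at 100,000 g and calculate the sedimentable share as 1 − C100/C16, using the concentrations after each spin. If that share is high, mix the feed as you dispense it. If the resin is meant for aggregates that stay soluble at 100,000 g, use Arctic-Swedish brain and that force.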